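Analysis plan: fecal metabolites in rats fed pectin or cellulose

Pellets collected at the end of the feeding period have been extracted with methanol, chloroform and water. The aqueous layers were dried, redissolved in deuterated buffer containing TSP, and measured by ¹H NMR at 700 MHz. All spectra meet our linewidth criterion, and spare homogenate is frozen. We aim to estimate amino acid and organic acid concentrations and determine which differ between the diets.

Integrals will be converted to concentrations only after the background has been assessed. These extracts can retain broad signals, probably macromolecular, beneath sharp peaks. Each integral then gains the mean background height multiplied by the window width. Weak peaks suffer most, and diet-dependent background could imitate a metabolic effect. Neither normalization nor a linear baseline removes it.

1. We will overlay phased spectra at equal scale, enlarge 1–5 ppm, and test whether the levels between peaks differ by diet. Flat, consistent baselines will need no correction.
2. If the baselines fan apart, we will preferably prepare fecal water from all spare homogenates and ultrafilter it. The 3 kDa filters will be rinsed ten times to remove glycerol, and samples spun at 14,000 × g for 30 minutes at 4 °C.
3. If that is impractical, we will filter matched aliquots from both diets as references and correct the existing spectra.
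4. For search width W, we will set n = W/(Hz per point) and transform each spectrum y into z(i) = y(i) − min[y(i−n), …, y(i+n)]. After confirming that the first sixteenth of z is signal-free, we will subtract its mean from every point.
5. Starting at 175 Hz, we will try several widths and apply the one best matching the reference baselines to both diets. Too narrow a width erodes peaks, while too wide a width leaves background.
6. We will exclude the widened water region, confirm that fanning has disappeared, and reintegrate. Raw minus corrected integrals will estimate the bias.
7. A diet effect will be accepted if it survives nearby widths and appears in the filtered aliquots.

Each comparison will use one preparation, since subtraction cannot restore extraction losses. Evidence for this correction is limited and largely visual, so key concentrations will be verified by standard addition.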